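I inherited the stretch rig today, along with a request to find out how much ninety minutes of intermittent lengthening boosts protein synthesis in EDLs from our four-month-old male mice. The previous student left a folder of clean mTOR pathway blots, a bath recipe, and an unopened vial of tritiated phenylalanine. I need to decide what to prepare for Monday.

The natural move is to reuse her recipe, Krebs-Henseleit plus glucose and 1× MEM amino acids. But muscles in that mixture can phosphorylate p70S6K after stretch without making detectably more protein, so her folder cannot settle my choice. I'll use high-glucose DMEM, 25 mM, from preincubation through labeling, and collect fresh blots in it. Since this guidance traces to just one lab, Monday's job is checking that stretched muscles really incorporate more tracer than resting ones. If only the bands respond, I'll investigate the bath before dissecting more animals.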